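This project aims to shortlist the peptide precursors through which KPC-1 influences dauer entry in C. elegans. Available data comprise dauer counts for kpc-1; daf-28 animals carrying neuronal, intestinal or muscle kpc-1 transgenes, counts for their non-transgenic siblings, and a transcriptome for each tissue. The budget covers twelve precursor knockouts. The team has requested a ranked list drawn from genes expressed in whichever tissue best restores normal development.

Rescue strength will not be used to exclude precursors. Convertases sometimes rescue from tissues lacking detectable substrate, possibly by secretion, so strong intestinal rescue could reflect neuronal peptides that the requested filter would discard. Support is limited and varies between laboratories, and other phenotypes respond only to expression in particular neurons. We will therefore check our own system by comparing all three tissues against siblings, allowing for expression level. We will then delete kpc-1 separately in neurons and intestine to locate its normal requirement. Candidates from both tissues will remain eligible, and their knockouts will test whether rescue depends on them.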